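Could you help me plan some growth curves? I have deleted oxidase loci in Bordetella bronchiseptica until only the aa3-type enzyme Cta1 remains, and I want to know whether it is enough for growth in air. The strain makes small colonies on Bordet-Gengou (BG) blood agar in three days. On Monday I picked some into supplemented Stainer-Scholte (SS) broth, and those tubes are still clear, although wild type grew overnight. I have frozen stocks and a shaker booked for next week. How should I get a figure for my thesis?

Grow the mutant on SS agar before putting it into broth. The Cta1-only strain can fail in SS broth when taken straight from BG, yet grow at roughly the wild-type rate after this passage. Your clear tubes therefore do not show that Cta1 is insufficient. The cause is unknown, but direct transfer changes both the nutrients and the physical format, while the extra plate separates those changes.

1. Pour SS agar with the same supplement as your broth, starting with about 1.5% agar.
2. Streak the mutant stock on BG and allow 72 hours at 37°C. Start wild type a day later, and check hemolysis.
3. Restreak typical colonies of both strains once on SS agar, so that their histories match. Incubate at 37°C and check daily, provisionally allowing two to three days for pickable colonies.
4. Start at least three SS broth cultures per strain, each from a single SS agar colony, and shake at 37°C.
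5. Dilute each starter to an OD600 of 0.1, roughly 3.5 × 10^8 CFU/mL.
6. Follow OD600 and viable counts. Plate on SS agar, or allow 72 hours if you use BG. Expect stationary phase at about 12 to 18 hours. Keep counting beyond 30 hours, when viability falls with little change in turbidity.

This advice rests on a qualitative observation in one mutant background, so check it in yours. Inoculate broth at equal density from BG and from SS agar, alongside wild type. Growth only from SS agar points to culture history, whereas failure from both suggests a real defect in that broth. Recovery need not involve a suppressor, but sequence the recovered culture against its parent to check. Finally, state the plate sequence in your figure legend so that others can repeat the work.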